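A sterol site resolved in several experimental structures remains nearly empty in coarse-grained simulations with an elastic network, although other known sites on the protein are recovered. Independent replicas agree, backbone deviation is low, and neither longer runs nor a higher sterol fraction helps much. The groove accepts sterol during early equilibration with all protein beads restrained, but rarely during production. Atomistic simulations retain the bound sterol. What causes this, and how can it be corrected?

Most likely, a bulky side chain that belongs against the protein core is swinging out and blocking the groove. The elastic network holds only backbone beads, so in Martini the side chains can adopt unrealistic orientations in every replica while backbone RMSD stays low. That explains why restraining every bead keeps the site accessible and why more sampling doesn't help.

To confirm it, run a few microseconds with only the backbone position restrained, alongside a fully restrained control. If only the control binds, side chains are responsible. Comparing their orientations with the atomistic trajectory, mapped to beads, should identify the offenders. Start with aromatics, tracking the distance from each outermost bead to a core backbone bead.

Restrain that distance only for residues that flip out but stay inward experimentally and atomistically. Use the reference distance and start with k ≈ RT/σ², where σ is the atomistic standard deviation (about 1000 kJ/mol/nm² for 0.05 nm at 310 K). Tune it to reproduce the orientation, never a desired occupancy. Restart from the sterol-bound structure and keep the restraint throughout production. Side chain corrections (scFix), which add angle and dihedral terms, may also preserve orientation. Older martinize2 versions need -scfix, while recent ones apply it by default.

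If backbone restraints alone restore binding, the groove is probably narrowing locally, which global RMSD can hide. Measure its width, then add a few elastic bonds at the experimental distances or stiffen the network there.

Check that the orientations now match the reference, that sterol binds and leaves repeatedly in the experimental pose, and that distant sites barely change. Because you've built in the bound geometry, affinity may be overestimated, so report occupancy with and without the restraint. If the site stays empty, it may depend on hydrogen bonding that is better studied atomistically.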